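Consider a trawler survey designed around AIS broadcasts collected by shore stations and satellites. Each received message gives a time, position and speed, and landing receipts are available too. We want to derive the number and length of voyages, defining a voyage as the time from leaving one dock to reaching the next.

A harbour polygon registers only received positions. A call falling between messages therefore vanishes, merging two voyages. Such a call requires a silence of at least (d₁ + d₂)/v, where the distances run from the bracketing positions to the dock and v is top speed. Hence infer calls from distance, speed and silence length, tuned by port. Supply missing destinations from receipts, and add dock travel time. The method is established for half-hourly monitoring of North Pacific pollock vessels, so tune your AIS version against independently timed calls, then count voyages.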